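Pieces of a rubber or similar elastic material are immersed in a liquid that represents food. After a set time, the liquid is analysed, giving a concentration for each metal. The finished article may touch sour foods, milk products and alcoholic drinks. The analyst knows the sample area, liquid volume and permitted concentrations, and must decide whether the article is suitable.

Start with what produces the reading. If area A releases a mass m of an element per unit area into volume V, the concentration is C = m × A/V.

The quantity m depends on how the formulation holds that element and how well the liquid frees it. Testing only 3% acetic acid assumes that acid always maximises m. It usually gives more zinc and aluminium, and sometimes more lead. However, 50% ethanol can free far more nickel or lead, the latter sometimes by over a hundredfold. Extraction of metals bound in organic additives is a possible but unproven reason.

Since neither liquid bounds the other, both must be measured. For every element, the deciding value is therefore:

C* = max(C in acid, C in ethanol).

The remaining steps make that comparison fair.

1. Because C depends on geometry, give separate replicate pieces 2 mL of either liquid per cm², cut edges included, in polypropylene tubes.
2. Because release can be delayed, incubate at 40 °C for ten days when contact exceeds a day. Reserve 24 hours for contact up to a day.
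3. Because contamination adds to C, process blanks of each liquid throughout and derive individual quantification limits.
4. Because preparation alters volumes, add ruthenium as an internal standard to the recovered liquid. Dilute tenfold with 3.5% nitric acid, evaporate ethanol by sonication at 70 °C for 90 minutes, make up the volume, measure by ICP-MS and correct with the standard.
5. Compare C* with the limit, repeating marginal cases. Where real geometry is known, use C* × (A/V in use) ÷ (A/V in the test).

Few formulations underpin this approach, so it offers no conversion between liquids. It does not cover oils or stronger alcohol, and its fidelity to milk is unresolved. Verify important failures in the food concerned.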